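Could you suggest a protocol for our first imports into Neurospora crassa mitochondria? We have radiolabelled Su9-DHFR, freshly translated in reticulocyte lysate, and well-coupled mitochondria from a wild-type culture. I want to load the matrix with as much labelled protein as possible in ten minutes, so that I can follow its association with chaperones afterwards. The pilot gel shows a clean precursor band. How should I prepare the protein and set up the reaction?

Use the translation as it is, and add it straight to the mitochondria. The customary preparation, ammonium sulfate precipitation followed by 8 M urea, unfolds DHFR but can reduce import when the presequence is strong, as Su9's is. It probably strips off lysate factors that help deliver the precursor. That explanation is less certain for Su9 than for Oxa1, and the advice comes from yeast mitochondria, so include the check in steps 5 to 7.

1. Leave the precursor in undiluted lysate until use, since dilution without mitochondria can cause aggregation.
2. Warm about 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Avoid protease pretreatment, because the receptor Tom70 should be intact.
3. Add lysate last and mix at once. Start at 1% by volume, then titrate lysate and mitochondria until the imported signal levels off.
4. After your ten-minute pulse, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
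5. In a pilot, import equivalent untreated and urea-treated portions of one translation under these conditions. Give each a control without membrane potential, because folded DHFR can survive protease outside the organelle.
6. Digest with 100 µg/ml proteinase K for 30 minutes on ice, stop the protease, and quantify the protected mature band on a gel.
7. Calculate efficiency as (protected mature signal / input precursor signal) × (methionines in precursor / methionines in mature protein). Choose the preparation by absolute protected signal, however, because that also counts material lost during precipitation.

If loading is poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet. Adopt urea only if your pilot shows that it puts more protein inside.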